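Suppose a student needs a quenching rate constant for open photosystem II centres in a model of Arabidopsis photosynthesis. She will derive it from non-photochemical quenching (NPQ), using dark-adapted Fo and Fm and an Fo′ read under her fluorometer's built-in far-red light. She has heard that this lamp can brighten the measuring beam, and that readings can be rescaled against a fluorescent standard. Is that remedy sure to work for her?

It is the right first attempt, though its success needs confirming. A brighter beam inflates Fo′, lowering calculated NPQ and hence her rate constant. She should toggle far-red on an inert standard and a non-fluorescent blank. If either responds, she subtracts the blank offset and divides far-red readings by the standard's remaining on/off ratio. Matching closed-centre NPQ is the wrong test, since corrected open-centre NPQ stays about a third lower in wild-type Arabidopsis. She should fit her constant once a second standard of different brightness shows no remaining step.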